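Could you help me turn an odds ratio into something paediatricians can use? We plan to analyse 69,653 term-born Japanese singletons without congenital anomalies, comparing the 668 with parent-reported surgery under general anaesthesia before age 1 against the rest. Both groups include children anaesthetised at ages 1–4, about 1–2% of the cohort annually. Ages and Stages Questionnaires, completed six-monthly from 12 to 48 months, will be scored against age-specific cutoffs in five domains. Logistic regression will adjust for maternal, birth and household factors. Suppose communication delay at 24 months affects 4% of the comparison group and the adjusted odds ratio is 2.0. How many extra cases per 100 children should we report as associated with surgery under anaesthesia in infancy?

I'll start by converting risk to odds. A 4% risk gives odds of 4/96, and doubling gives 8/96, which is a risk of 8/104, or 7.7%. The outcome is uncommon enough that simply doubling the risk would have been close.

Could later anaesthesia be producing the association, given that infants who have surgery may need more? For this outcome, only procedures before 24 months matter. If, as a rough and generous guess, 20% of the exposed children were anaesthetised again that year, and this doubled their risk, it would create a risk ratio of only about 1.2. Nearly all would need repeat exposure to explain the result. The 1–2% exposed among the comparison children barely move their baseline, so I'm comfortable keeping them in.

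I'd report about 4 extra children per 100 screening positive for communication delay at 24 months: 7.7 versus 4.0, a difference of 3.7. I'd convert the odds ratio's confidence limits the same way for an approximate interval. Your wording, "associated with surgery under anaesthesia in infancy", is appropriate, since the comparison covers the operation, the anaesthetic and the underlying condition together.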